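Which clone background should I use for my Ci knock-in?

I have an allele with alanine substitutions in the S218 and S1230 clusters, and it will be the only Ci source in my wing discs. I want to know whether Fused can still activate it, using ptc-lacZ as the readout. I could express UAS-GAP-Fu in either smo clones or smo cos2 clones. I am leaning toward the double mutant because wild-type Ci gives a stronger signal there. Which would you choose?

Start with the smo clones. You are right about the stronger wild-type signal, but stimulation without Cos2 depends on those two clusters taken together. Your variant could sit at or below baseline in the double mutant and still be responsive when Cos2 is there.

Run wild type alongside it, and scale ptc-lacZ to control anterior-posterior borders from the same experiment. Also compare your variant's border in normal discs with its border in fu^(mH63) discs. Higher activity in the normal discs shows a response to Fu kinase activity, even if the clones look weak. You need both assays because the border can conceal a partial defect.

For the full comparison, add the smo cos2 clones with GAP-Fu and plain cos2 clones for each allele. Stain full-length Ci as well. Should your argument rest on a decrease, compare smo cos2 clones with and without GAP-Fu and confirm that wild type rises, since the plain cos2 baseline retains smo.

If only wild type rises without Cos2, decide about your allele from the smo clones and the border.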